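Even after two chromatography columns, respiratory complex I from the yeast Yarrowia can carry a second enzyme, NDH2. Both consume NADH, so a dead complex I mutant can seem active, and a blank without enzyme reveals nothing. Switching to deamino-NADH, which NDH2 essentially cannot use, exposes the error.

The general difficulty is that whatever survives purification and produces the same signal gets credited to the target, even when the target contributes nothing.

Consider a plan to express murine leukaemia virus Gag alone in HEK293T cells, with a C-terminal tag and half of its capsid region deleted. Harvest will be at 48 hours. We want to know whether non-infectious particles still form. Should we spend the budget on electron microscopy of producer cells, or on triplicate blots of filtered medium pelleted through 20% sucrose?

The blot assumes that purification leaves just one source of signal. Yet filter and cushion, like the two columns, may admit a second: Gag carried on membrane fragments. Empty vector, like the enzyme-free blank, would miss it. Triplicates could thus agree that a necessary region is unnecessary.

HIV-1 Gag lacking its capsid N-terminal domain can yield a Coomassie-visible pellet band without recognisable particles, probably through such shedding. For the mouse virus protein this is only a suspicion, and no change of substrate can resolve it, because both sources contain the same Gag.

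Choose microscopy. Fix mutant, full-length and empty-vector cultures from independent transfections, and search thin sections at the plasma membrane, inside the cells and between them. An assembling mutant should show spherical buds and free shells resembling the full-length control. Require those before describing the deleted region as dispensable.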